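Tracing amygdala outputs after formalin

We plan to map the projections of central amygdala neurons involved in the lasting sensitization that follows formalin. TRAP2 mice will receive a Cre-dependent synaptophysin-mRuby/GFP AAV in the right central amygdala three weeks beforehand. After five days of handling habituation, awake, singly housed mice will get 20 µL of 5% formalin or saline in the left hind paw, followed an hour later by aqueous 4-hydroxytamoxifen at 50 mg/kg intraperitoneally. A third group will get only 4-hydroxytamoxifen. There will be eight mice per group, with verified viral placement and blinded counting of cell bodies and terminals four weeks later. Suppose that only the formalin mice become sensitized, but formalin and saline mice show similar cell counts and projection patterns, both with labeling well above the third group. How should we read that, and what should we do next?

Your saline mice were restrained awake, stuck with a needle and had a paw distended with fluid, all an hour before 4-hydroxytamoxifen. That is a good stimulus for the central amygdala, and handling habituation won't make it neutral. TRAP2 tags cells over a window of hours, so the formalin group's label probably includes neurons responding to that procedure as well as any responding to continuing inflammation.

The third group helps here. Those mice shared the virus, the housing and the intraperitoneal injection, so leaky recombination and drug delivery cannot explain the excess labeling. Verified placement and blinded counting make a targeting or scoring artifact unlikely. Nor did the formalin fail, since those mice became sensitized.

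What you count four weeks later is every infected cell that crossed the recombination threshold. Reporter brightness won't tell you whether it fired briefly or for hours, and a small formalin-specific population could easily disappear within the variation among eight mice. Equal totals could also conceal different cells, because intermingled PKCδ and somatostatin neurons can have opposing effects on pain while their projections partly overlap. Alternatively, the same neurons may respond in both groups, with only formalin changing them durably.

I would therefore read this as a map dominated by the shared paw injection procedure. I'm fairly confident of that, but it neither identifies a sensitization pathway nor argues against one. Subtracting the third group wouldn't help, because it lacks the very stimulus you need to remove.

Injecting under isoflurane is tempting, but anesthetics themselves activate central amygdala neurons, so you could trade one shared label for another. Time is a more promising way to separate the responses, since the effect of restraint and a needle should fade well before the inflammation does.

I would repeat the three groups with 4-hydroxytamoxifen given later. Before committing the viral cohort, run a small Fos pilot at about 6 and 24 hours to find a time when saline has returned to baseline and formalin remains elevated, as that window isn't guaranteed. If the later tag separates the groups, describe those projections as associated with sensitization until silencing them shows that they contribute to it.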